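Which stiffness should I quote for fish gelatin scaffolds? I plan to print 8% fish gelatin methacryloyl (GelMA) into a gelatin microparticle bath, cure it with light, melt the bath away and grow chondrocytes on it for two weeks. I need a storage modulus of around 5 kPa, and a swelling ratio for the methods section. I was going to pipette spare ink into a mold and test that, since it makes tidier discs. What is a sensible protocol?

Measure the printed scaffolds themselves after removing the bath, and choose your formulation from those values. GelMA printed in this kind of bath can be more than ten times softer than the same ink cast, even at 100% infill, and swell about twice as much. That gap is known for cell-free, highly functionalized 10% porcine GelMA, so check its size for your fish ink. Pores left by melted particles might cause it, as might weaker curing, dilution or poorly fused filaments.

1. For a rough first guess, divide the cast storage modulus, G′, by 15–20. An ink that casts at 5 kPa would then print at around 300 Pa, far below your target.
2. Print solid slabs and make castings from the same batch, matching thickness, light exposure and rinsing. Prepare about three independent batches, because prints vary more than castings, and record the extrusion pressure.
3. Cure some extra prints for longer. If that closes much of the gap, adjust your curing.
4. Remove the bath, punch 8 mm discs and measure G′ between sandpaper-faced parallel plates. Workable settings are 37 °C, 1% strain and 0.1 rad/s.
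5. Keep separate samples in your culture medium for a day at 37 °C. Weigh them wet, freeze-dry them and divide wet mass by dry mass. Use the actual medium, because the liquid affects swelling, especially in prints. This ratio does not replace the modulus measurement.
6. Measure seeded prints at the times that matter to you, such as the start, day 7 and day 14, since stiffness can change during culture.

Accept a formulation when its prints reach about 5 kPa, and put the printed modulus and swelling ratio in your methods section.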